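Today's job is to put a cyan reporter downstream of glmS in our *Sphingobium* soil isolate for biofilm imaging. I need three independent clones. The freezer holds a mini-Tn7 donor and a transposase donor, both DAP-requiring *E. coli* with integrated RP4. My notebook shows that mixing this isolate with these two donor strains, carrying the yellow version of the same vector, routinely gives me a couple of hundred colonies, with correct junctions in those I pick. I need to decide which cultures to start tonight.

An Alphaproteobacterium and two suicide plasmids make me pause, because that combination can give no colonies in wild-type *Rhodobacter sphaeroides* and erratic yields in *Novosphingobium*. When recovery is that poor, an extra RP4 helper strain is worth adding, and in *Rhodobacter* so is expressing tnsABCD in the recipient beforehand.

My isolate, however, already gives a couple of hundred colonies with this backbone and these donors. Transfer and transposition are evidently sufficient, and exchanging yellow for cyan should affect neither. I only need three clones. A helper would be another culture to counterselect, and a resident transposase plasmid would cost a round of construction and curing.

I will start just the recipient and the two donors. Tomorrow I will wash and mix them, spot three separate matings on antibiotic-free agar with DAP, and incubate at 30°C for my usual time. Then I will select without DAP and purify one colony from each mating so that the clones are independent. Junction PCR and a look at cyan fluorescence will finish the job.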